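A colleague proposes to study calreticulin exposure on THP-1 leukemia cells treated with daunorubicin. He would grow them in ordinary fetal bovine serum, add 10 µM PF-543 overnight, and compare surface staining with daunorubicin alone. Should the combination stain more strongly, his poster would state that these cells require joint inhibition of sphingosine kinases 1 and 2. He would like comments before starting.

That claim would outrun the experiment, since blocking two kinases does not show that both needed blocking. An SphK1-selective 100 nM dose gives roughly 40% more calreticulin in DLD-1 colorectal cells treated with ABT-263 and AZD-5991 in lipid-stripped serum. If THP-1 cells are alike, which he must find out, he could be wrongly implicating SphK2.

He should run 100 nM in ordinary and stripped serum, comparing each with equally submaximal daunorubicin alone in that medium. The poster should name a kinase only once its knockdown mimics PF-543 and leaves the drug little extra effect.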